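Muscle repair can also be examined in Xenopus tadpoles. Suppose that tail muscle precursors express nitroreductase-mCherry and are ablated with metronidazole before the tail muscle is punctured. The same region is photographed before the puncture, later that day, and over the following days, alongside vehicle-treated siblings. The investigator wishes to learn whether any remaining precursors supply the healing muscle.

Most people would begin by counting red fibres. However, punctured fibres may turn red without fusion, probably by absorbing mCherry from the killed cells. Follow each fibre individually. Exclude and report those red beforehand, and those that redden within hours, only at wounds in ablated animals, then fade. Count only lasting label that appears on the schedule seen in vehicle siblings. The evidence for this effect comes from larval zebrafish, so check it in tadpoles by comparing wounded and intact muscle, with and without ablation.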